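When two proteins fail a yeast binding test, it is easy to write them off as strangers. Yet if one was cloned without its membrane anchor, the cloning may be responsible. The intact pair can bind, possibly because the anchor region makes contact or orients them.

Blank cell staining can be equally deceptive. Certain antibody fragments recognise their receptor only while it holds a drug, which may complete the surface that they grip. Each negative comes from omitting something that seemed incidental.

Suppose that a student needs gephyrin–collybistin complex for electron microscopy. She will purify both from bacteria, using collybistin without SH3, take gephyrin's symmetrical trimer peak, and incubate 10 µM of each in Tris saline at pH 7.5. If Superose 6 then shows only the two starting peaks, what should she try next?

Her purification, too, removes everything but the nominal partners, and binding that leans on its surroundings weakens accordingly. Larger gephyrin assemblies stand in for the anchor, and lipid for the drug. Without them, probably because trimers suppress E-domain dimerization, she could abandon sound proteins.

Raising both to 17 µM won't help, and the SH3 deletion is insufficient. A column-stable assembly, apparently above 5 MDa, requires either higher oligomers or brain lipids, and forms best with both. She needs no new construct. She should recover gephyrin's 1.2 MDa fraction and mix it with collybistin and Folch fraction I lipids in dodecyl maltoside, at about 17 µM each. After 30 minutes on ice, she should centrifuge, run with 0.01% detergent, and compare the void with those of each protein plus micelles.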